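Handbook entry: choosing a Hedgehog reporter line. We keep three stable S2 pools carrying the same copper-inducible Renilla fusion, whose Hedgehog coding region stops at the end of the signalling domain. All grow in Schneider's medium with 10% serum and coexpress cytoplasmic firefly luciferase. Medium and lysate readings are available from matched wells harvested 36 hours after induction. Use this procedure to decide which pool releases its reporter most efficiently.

1. Check the construct. Overexpressed full-length Hedgehog can run short of cholesterol for self-cleavage in S2 cells, leaving precursor inside and lowering secretion. This reporter ends at the signalling domain, so it is HhN and needs no such cleavage. Keep the ordinary medium.
2. Subtract blanks and scale readings to total sample volumes, so that aliquot size does not distort the comparison.
3. Calculate R = medium activity/lysate activity to allow for differing expression.
4. Choose the pool with the highest reproducible R and normal firefly readings, since damaged cells can leak reporter.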